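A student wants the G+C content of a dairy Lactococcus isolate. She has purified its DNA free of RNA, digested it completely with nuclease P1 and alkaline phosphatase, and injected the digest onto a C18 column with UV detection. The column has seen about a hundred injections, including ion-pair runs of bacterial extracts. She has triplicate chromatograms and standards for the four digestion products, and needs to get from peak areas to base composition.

Integrate the four peaks normally and convert each area with its own calibration curve. The reasoning follows from how the signal arises.

1. The detector obeys the Beer–Lambert law. At each moment, absorbance equals εlc, where ε is the molar absorptivity, l is the path length and c is the concentration in the flow cell.

2. At constant flow F, the amount passing in a short time dt is cF dt. Summing over the peak gives area = εln/F, where n is the amount injected. Area is therefore proportional to amount, provided that the integration captures the whole peak.

3. Consider whether that condition holds. It can fail for ppGpp on an ion-pair C18 column after a few dozen bacterial extracts. Accumulated divalent metals probably bind its phosphates and spread part of the signal into a flat component that gets overlooked, which is why that assay needs routine EDTA washes. Here, alkaline phosphatase has removed the phosphates. The analytes are deoxynucleosides, so the column's history gives no reason for a chelating wash or a second separation.

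4. Inject a dilution series of each standard under the sample conditions and fit area = kn + b. Each compound needs its own slope k because the four absorb differently.

5. Identify the sample peaks by retention time, integrate from baseline to baseline and calculate n = (area − b)/k for each.

6. Use those molar amounts to calculate G+C content = 100 × (dG + dC)/(dG + dC + dA + dT). Injection volume and dilution cancel because all four come from the same run.

7. Check that dG/dC and dA/dT are both near one, as base pairing requires. Then report the mean and standard deviation of the three determinations.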